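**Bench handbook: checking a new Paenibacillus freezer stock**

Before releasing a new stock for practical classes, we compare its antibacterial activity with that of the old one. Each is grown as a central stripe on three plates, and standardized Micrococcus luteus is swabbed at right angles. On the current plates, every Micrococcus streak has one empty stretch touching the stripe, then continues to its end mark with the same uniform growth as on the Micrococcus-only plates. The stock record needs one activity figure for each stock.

1. **Use the usual clear gap as the score.** Mapping a streak in sections is needed when the indicator grows close to the producer and falters beyond, because the first gap then misses activity. These streaks have a single zone adjoining the stripe and normal growth afterward, so one distance describes each fully.

2. **Measure from the stripe's edge to the start of Micrococcus growth.** Starting at the center would add part of the producer's width to the result.

3. **Read to the nearest millimeter along the middle of the streak.** A consistent ruler position keeps curved growth fronts from creating differences between readers.

4. **Average the readings within each plate, then average the three plates.** Streaks sharing a stripe are not independent replicates. Note the range among plates so that others can see the ordinary scatter.

5. **Compare the new stock with the old one from the same run.** Agar depth and incubation time affect zone size, which makes figures from other days less comparable.

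6. **Enter both means and the culture conditions in the record.** Nothing on these plates calls for further scoring.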